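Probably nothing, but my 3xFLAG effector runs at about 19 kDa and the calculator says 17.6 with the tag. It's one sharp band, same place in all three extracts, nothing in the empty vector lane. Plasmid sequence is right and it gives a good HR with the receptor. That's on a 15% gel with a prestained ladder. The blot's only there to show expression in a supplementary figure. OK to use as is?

Yes, use it as is. A 1.4 kDa difference is well within normal for SDS-PAGE. The acidic 3xFLAG tag often makes proteins run a little high, and prestained ladders are only approximate. With the right sequence, one reproducible band, a clean empty vector lane and a good HR, there is nothing to chase.

Mark the ladder positions, give the predicted mass of 17.6 kDa including the tag in the legend, and show a Ponceau or other loading control if you have one. Keep the uncropped image, since many journals ask for it.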